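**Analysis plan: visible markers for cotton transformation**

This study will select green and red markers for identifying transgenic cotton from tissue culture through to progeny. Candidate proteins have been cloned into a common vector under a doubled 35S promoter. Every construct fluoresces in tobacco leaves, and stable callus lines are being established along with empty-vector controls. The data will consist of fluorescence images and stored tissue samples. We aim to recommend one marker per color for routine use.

**1. Judge every candidate after differentiation, beside a proven reference.** The primary endpoint will be brightness in somatic embryos about four months after transformation. References will be sfGFP or Clover for green and tdTomato for red. Callus alone is insufficient because G3GFP, for instance, is strong there but pales in embryos while sfGFP and Clover stay bright. Tobacco fluorescence will count only as evidence of a working construct.

**2. Collect comparable images.** We will image several independent lines per construct as callus, stage-matched embryos and regenerated organs. Settings will be fixed within each color and kept below saturation. The line will be the unit of replication.

**3. Calculate relative brightness.** At each stage, using background from matching empty-vector tissue:

R = (candidate line mean − background) / (mean of reference lines − background).

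**4. Interpret the change.** If R falls after differentiation across lines, we will suspect the variant. Doubled 35S can be strongly active in these embryos, and a bright reference excludes general promoter inactivity. If candidate and reference both fade, we will investigate the promoter or tissue. A decline confined to one line may reflect its insertion.

**5. Examine dim samples.** PCR and western blotting will precede any classification as untransformed or silenced. Green fluorescence will be scored in young leaves, since old leaves may appear dim despite abundant protein, possibly because of chlorophyll.

**6. Check inheritance.** Fluorescence must segregate with the transgene in the next generation.

**7. Select the markers.** We will recommend proteins that remain easy to detect at every stage. Among reds that pass, tdTomato is preferred for screening because it also colors tissue pink in white light. The smaller mCherry will be considered for fusions.

**8. State the limits.** The expected rankings are qualitative, derive from one cultivar and do not exclude insertion effects. We will assume no fold difference or fading mechanism, and use in another species will require retesting.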